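A large change in one component looks small once it is added to components that stay put.

Consider a kinase that remodels the protein complexes it binds. If it binds 1% of them and half of those lose a subunit, a sample of all complexes shows a 0.5% loss. Isolating the kinase with its cargo exposes the real change.

Or consider people seeking rewards after watching a demonstration. When it is hidden, a minority repeat every choice, even the failures, and nobody knows why. The group average suggests that everyone forgets a little, although these people remember every location. Each average conceals a distinct subset.

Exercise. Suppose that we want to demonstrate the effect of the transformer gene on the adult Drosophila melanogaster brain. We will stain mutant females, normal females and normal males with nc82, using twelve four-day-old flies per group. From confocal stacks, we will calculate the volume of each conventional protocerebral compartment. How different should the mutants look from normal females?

Solution. Compartments are sums, and will understate any change that occupies only part of them. The counterparts of the bound complexes and the copiers are the male-enlarged regions, which ignore conventional borders. If one fills a tenth of a compartment and grows by 40%, the compartment grows by just 4%. Expect modest differences, which could be misread as feeble masculinisation.

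In fact, transformer mutant females look fully male. The subset needs no purification or statistical sorting here, because it can be seen in unregistered slices, where informed observers distinguish the sexes almost without error. Train on separate normal brains at matching depths, then code all three groups. Examine the arch above the central complex, the ring around the peduncle and their lateral junction first, since they carry more signal than the glomeruli, and then the pars intercerebralis. Expect the mutants to be classed with the males.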